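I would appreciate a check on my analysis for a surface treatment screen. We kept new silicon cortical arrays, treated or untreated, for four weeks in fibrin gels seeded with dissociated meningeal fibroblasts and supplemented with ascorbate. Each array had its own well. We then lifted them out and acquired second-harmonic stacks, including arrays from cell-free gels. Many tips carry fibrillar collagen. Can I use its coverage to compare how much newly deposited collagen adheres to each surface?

Most people would start by thresholding the collagen signal and measuring coverage at each tip, and that is the right choice here.

The reading needs more care for arrays withdrawn from a brain. There, existing pia can peel off with the device and cover the tips, imitating scar. You would then compare its vessels with a photograph of the cortex before implantation, and use recordings to judge whether the tips had penetrated. Your arrays went into fibrin with dissociated cells. There was no native membrane to pull out, so the collagen fibrils formed during culture.

Keep laser power, detector gain, and polarisation consistent. Set the threshold using the cell-free arrays, which account for background from the device and gel. Define an equal length of tip on every shank, and divide the collagen-covered area by the total area examined, with treatment labels hidden. Average within each array and compare treatments using wells as replicates, because neighbouring tips share a culture. Report the outcome as adherent collagen deposited in vitro.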